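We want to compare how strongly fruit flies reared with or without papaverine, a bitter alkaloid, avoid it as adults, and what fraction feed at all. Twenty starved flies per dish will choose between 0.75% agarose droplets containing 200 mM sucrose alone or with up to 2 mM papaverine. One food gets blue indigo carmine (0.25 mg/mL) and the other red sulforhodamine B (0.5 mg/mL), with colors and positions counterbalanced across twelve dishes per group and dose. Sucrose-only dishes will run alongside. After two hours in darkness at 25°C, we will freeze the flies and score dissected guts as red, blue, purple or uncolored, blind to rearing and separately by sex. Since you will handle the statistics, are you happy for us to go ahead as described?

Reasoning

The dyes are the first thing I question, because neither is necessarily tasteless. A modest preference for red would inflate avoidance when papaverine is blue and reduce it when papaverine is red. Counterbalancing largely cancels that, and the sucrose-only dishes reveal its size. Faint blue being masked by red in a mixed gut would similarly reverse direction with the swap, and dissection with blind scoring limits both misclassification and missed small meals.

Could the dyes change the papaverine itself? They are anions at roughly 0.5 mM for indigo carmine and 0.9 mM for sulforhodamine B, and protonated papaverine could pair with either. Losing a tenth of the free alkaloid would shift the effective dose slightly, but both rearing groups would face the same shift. The reverse question matters more, because color is my only record of a meal: could papaverine change a dye? If the bitter food lost its label, mixed feeders would be counted as avoiders, and flies eating only that food as nonfeeders. Swapping colors supplies no opposite error to cancel this, and the sucrose-only dishes would look normal.

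Chemistry gives me grounds for suspicion but does not single out either dye. It took an experiment to find that papaverine tends to make indigo carmine harder to see as time passes. Support for this is limited, with the size and cause unsettled. Comparing each dye in food with and without the top dose, when fresh and after the full storage and feeding period, would test it cheaply.

So I would not run the color swap. Keep sulforhodamine B in the papaverine food and indigo carmine in plain sucrose throughout, counterbalance positions, and estimate dye bias from the sucrose-only dishes. With that change, I am reasonably sure that avoidance and the fraction feeding will be interpretable.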